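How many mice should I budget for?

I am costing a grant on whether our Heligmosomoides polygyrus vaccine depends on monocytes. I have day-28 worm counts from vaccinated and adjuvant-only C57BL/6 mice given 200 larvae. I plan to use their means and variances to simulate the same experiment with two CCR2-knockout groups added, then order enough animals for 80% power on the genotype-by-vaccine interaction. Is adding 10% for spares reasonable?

That calculation would give you a sample size for a test you may be unable to run. Adjuvant-only knockouts can die with intestinal bleeding 7–9 days after that dose, as larvae re-enter the lumen, while vaccinated knockouts survive. Spares cannot cover the loss of a whole group.

Power the study on vaccinated knockouts versus vaccinated wild types instead. Choose the smallest difference in burden that would matter, simulate from your counts, and increase group size until the confidence interval is reliably narrow enough to distinguish that difference from zero. Keep wild-type adjuvant controls to verify infectivity and supply a clearly labelled denominator for protection, 1 − (vaccinated mean / control mean).

Budget for a small pilot in unvaccinated knockouts too, since the mortality evidence is sparse and colonies may differ. Include close welfare checks on days 6–10, with agreed humane endpoints. Reserve matched animals for days 5–6 in case the pilot shows deaths, although these will inform only establishment and recruitment.

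In the proposal, promise survival data alongside burdens, and make the interaction conditional on all groups remaining largely intact.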